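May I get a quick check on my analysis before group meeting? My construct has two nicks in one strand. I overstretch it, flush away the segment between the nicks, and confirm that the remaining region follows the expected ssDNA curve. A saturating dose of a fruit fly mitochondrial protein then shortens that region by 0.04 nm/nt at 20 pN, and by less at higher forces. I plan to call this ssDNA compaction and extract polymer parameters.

Go ahead and analyse it as compaction. Shortening can mislead when a melted duplex keeps its complement, because protein may couple the strands so that each carries less tension and stretches less. You flushed that segment away and verified the remaining strand, so this explanation does not apply.

Report the shortening at each force. Then equilibrate with protein at high tension, record a rapid release, and fit an extensible freely jointed chain above about 10 pN. Compare the contour and persistence lengths with those of your bare tether.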